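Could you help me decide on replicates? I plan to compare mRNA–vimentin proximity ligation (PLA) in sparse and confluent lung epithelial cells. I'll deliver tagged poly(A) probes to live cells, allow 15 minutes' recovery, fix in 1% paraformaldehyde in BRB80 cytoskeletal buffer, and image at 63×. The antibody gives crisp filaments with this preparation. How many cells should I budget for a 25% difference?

That depends on your signal per cell, and so far your evidence for the preparation comes from a different assay. Seeing a molecule asks less of a sample than getting two detection reagents to cooperate on it. Losses peculiar to the harder task go unseen in the easier one.

Your crisp filaments therefore say little about ligation yield. Paraformaldehyde can undercount mRNA–vimentin contacts, and BRB80 doesn't rescue it. Crosslinking may be responsible, though that is untested. Fewer puncta mean proportionally more counting noise, so you could budget for too many cells, or miss a real effect of confluence.

Settle fixation before sample size. Your probes have already bound when the cells die, which frees you to suit the protein. Methanol for 10 minutes followed by acetone for 2, usually at −20 °C, gives more vimentin PLA signal with no detectable drop in probe signal. The evidence is narrow, so measure the gain yourself.

Pilot both fixations on about 30 cells each, and repeat. For each, include untagged probes, aiming for about 0.2% overlap or less, and 6 mM acrylamide for 4 hours, which should nearly abolish the signal. Take the fixation with the most specific PLA signal and preserved RNA and filaments, and calculate replicates from its variability in puncta per probe volume.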